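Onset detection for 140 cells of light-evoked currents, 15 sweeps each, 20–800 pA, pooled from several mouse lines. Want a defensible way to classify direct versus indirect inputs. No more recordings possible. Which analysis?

I'd use per-cell latency and jitter together, calling cells putatively direct, putatively indirect or unclassified. Timing alone can't prove monosynaptic connectivity, so that middle ground is what makes the scheme defensible.

1. Detect onsets on individual sweeps, blind to line. Subtract the baseline, filter identically at about 2 kHz, and require a deflection beyond 3 baseline SDs for at least 1 ms. Run the same detector on a prestimulus window to estimate false positives.

2. Define onset by extrapolating a line through the 20 to 80% rise of the first component back to baseline. Threshold crossing alone makes small currents look late, which matters across a 40-fold amplitude range.

3. For each cell, calculate median latency from light onset, jitter as the SD of onsets, and failure rate. Bootstrap the sweeps for confidence intervals, since an SD from 15 trials is uncertain by roughly 20%. Leave cells with fewer than about 10 measurable responses unclassified.

4. Measure how much jitter your detector creates. Scale a clean response to between 20 and 800 pA, add it to real baseline noise, and rerun the detection. This shows the amplitude below which classification becomes unreliable.

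5. Plot latency against jitter separately for each line and expression route. A reporter allele can give later onsets than a virus without adding jitter, since a constant delay leaves the SD unchanged, so don't call a cell indirect on latency alone. Jitter may still rise with dim light or sparse inputs. Also separate excitatory from inhibitory currents, and different temperatures. Reasonable starting criteria are latency under 4 ms with jitter under 0.5 ms for direct, and over 6 ms with jitter above 1 ms for indirect. These are conventions, so calibrate them within each group against any existing TTX plus 4-AP recordings or known direct connections.

6. Shift the cutoffs by about 1 ms for latency and 0.2 ms for jitter, and report whether your conclusions survive. Include mouse as a random effect when comparing lines.

If the plots show clear clusters, a Gaussian mixture on log latency and log jitter is a good alternative that gives membership probabilities. Check that its clusters don't simply track expression route. If the plots show a continuum, report the continuous measures instead of forcing two classes.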